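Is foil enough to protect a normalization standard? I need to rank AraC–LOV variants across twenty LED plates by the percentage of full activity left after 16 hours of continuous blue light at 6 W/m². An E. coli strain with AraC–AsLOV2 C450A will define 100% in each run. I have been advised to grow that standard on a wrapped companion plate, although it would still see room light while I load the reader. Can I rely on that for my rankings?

Use the wrapped standard, and put dark duplicates of your variants on that plate too. Left under your LEDs, the C450A hybrid switches off. You would be dividing by a small number, inflating the percentages and potentially scrambling rankings between plates.

Light-tight foil removes the overnight exposure and gives you a real dark reference. Brief room light at loading is workable. Presumably the mutation offers protection for those moments, but I wouldn't promise it, so unwrap last and read promptly. Nor would I claim that dark incubation beats ordinary room lighting, since the exposure you clearly need to avoid is the LED array.

Before screening, run C450A and insert-free AraC for the full 16 hours, both exposed and wrapped. A change confined to C450A rules it out as an illuminated standard.

For each run, calculate blank-corrected fluorescence per OD, then take 100 × illuminated variant / wrapped standard. Rank on that value, and use each variant's dark duplicate to exclude those that are simply inactive.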